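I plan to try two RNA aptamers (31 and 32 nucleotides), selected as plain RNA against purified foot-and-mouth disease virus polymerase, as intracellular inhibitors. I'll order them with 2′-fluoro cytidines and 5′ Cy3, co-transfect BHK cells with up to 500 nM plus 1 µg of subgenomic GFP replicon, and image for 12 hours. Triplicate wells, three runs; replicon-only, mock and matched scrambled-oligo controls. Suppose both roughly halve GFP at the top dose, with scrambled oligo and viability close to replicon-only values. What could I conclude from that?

Let's ask what separates the aptamer wells from their comparators. Against replicon alone, we add a lot of nucleic acid: 500 nM is roughly 2.5 µg in half a millilitre, enough to compete with the replicon for delivery. However, the matched scramble carries the same load, charge, dye and fluorines, so that effect should largely cancel, and its near-normal GFP shows it is small anyway.

Next, we selected plain RNA but are testing modified RNA, which could fold or bind differently. Fluorinated cytidines generally preserve RNA-like geometry, though, and a terminal dye is often tolerated. More decisively, lost binding would make the aptamers resemble the scramble, so it cannot explain halved GFP.

Scrambling also changes structure, so might only the aptamers trigger antiviral sensing? These oligos are short, lack a 5′ triphosphate and enter cells with weak interferon responses, making that unlikely to account for a twofold drop.

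We could conclude that both modified aptamers partially inhibit replicon expression in a sequence-dependent way, without evident toxicity, most likely by reducing replication. Polymerase inhibition is the leading explanation, although GFP alone doesn't establish the target. Showing that they spare GFP from a polymerase-inactive replicon would exclude effects on delivery or translation.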